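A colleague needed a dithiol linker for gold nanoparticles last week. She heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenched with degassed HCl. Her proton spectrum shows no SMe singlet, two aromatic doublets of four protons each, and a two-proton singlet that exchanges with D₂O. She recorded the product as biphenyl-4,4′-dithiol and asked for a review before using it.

The usual approach reads a vanished SMe singlet as simple demethylation, which assumes that both sulfurs stayed attached. That can fail for 2,2′-bis(methylthio)biaryls, where hot thiolate can expel one sulfur and close a dibenzothiophene. Her sulfurs, however, sit at 4 and 4′, at opposite ends of the molecule, where neither can bridge the rings. The ordinary reading therefore holds, and the exchangeable two-proton signal supports it. She should keep the dithiol assignment, finish routine characterization, and store the linker under inert gas until she uses it.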